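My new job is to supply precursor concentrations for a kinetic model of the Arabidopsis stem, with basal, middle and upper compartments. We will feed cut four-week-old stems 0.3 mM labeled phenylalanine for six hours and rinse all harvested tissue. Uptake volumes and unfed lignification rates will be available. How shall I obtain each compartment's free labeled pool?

Feed clinging to the outside is the obvious concern, but the rinse covers that.

I could deduct lignification from uptake and share out the rest. That defines a pool as whatever is left over, though, so every fate I forget enlarges it. It reminds me of judging sports drinks by intake minus urine, where water passed in stool gets counted as hydration.

My stool term would be label metabolized beyond the unfed rate or carried into leaves. The upper compartments would receive fictitious substrate, and their fitted rate constants would come out too low.

I can't apportion label by native phenylalanine either. That is uniform, whereas free label falls 20–30-fold past the first 2 cm. The lignifying base is probably soaking it up, and feeding appears to quicken consumption. So I'll make the basal 2 cm its own compartment, pooling about ten pieces per replicate, and measure labeled and unlabeled phenylalanine there and in successive 2 cm pieces, at several times. Uptake goes into the model only as an upper bound on those pools.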